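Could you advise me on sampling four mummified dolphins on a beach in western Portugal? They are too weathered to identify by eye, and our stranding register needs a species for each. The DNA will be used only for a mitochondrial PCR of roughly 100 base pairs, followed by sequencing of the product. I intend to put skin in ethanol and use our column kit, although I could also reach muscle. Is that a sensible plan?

A species read of this kind arises when primers copy one small stretch of DNA from whichever surviving molecules still span it. DNA breaks up as a carcass decays, but even a badly fragmented extract usually contains many pieces that cover a short mitochondrial target.

Tissue choice becomes a concern when the work needs long molecules. In mummified dolphins, frozen muscle gives less fragmented DNA than skin, although results differ between labs and you would check that before a sequencing project relied on it. Your target is only about 100 base pairs, so extra length offers you little. Skin gives more and purer DNA, which suits your purpose.

Cut a piece from each animal with a fresh blade and place it in 96% ethanol. Disrupt it thoroughly, digest it overnight, and finish the column extraction. Run the PCR alongside an extraction blank and a no-template control, then compare the product sequences with reference sequences. Go ahead with skin for all four dolphins.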